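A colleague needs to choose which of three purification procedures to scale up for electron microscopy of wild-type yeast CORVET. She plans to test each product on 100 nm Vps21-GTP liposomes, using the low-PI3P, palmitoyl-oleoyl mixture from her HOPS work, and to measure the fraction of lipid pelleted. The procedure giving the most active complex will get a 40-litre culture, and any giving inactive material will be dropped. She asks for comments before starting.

Rank the procedures on 10 mol% PI3P in the full dilinoleoyl background. CORVET needs both high PI3P and suitable accompanying lipids, so her HOPS mixture could condemn three good purifications.

The other 90 mol% comprises dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2), plus soy PI (18), ergosterol (8), dipalmitoyl CDP-diacylglycerol (1) and fluorescent PE (1). The mixture is effective, though the mechanism remains open. She should test equal CORVET concentrations on one liposome batch and scale up the procedure that most clearly exceeds its buffer-only and Vps21-free controls.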